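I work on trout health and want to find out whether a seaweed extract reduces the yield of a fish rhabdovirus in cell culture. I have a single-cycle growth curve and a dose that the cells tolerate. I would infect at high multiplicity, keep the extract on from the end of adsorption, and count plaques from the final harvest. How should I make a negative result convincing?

Most people would add replicates, but those all test the same timing. In H1HeLa cells, 20 mM ammonium chloride sharply lowers enterovirus D68 titer when introduced mid-growth, despite leaving yield normal when present from the end of adsorption. That pattern is not established for your extract, so test for it.

Give parallel cultures the same dose either after adsorption or halfway through your curve's exponential rise. Leave it on, harvest together, and compare each with extract-free cultures given identical medium changes. If neither titer falls, report a negative for that dose at both times.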